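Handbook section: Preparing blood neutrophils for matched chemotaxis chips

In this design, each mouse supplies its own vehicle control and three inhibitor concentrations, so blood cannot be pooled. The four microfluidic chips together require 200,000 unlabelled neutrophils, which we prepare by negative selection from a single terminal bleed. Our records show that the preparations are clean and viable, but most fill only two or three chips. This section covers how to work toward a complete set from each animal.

The main change is to deplete the donor's platelets before collecting blood. Platelets frequently stick to mouse neutrophils and lower their recovery, probably by dragging them into the discarded fraction. Gentle centrifugation cannot detach them. AMD3100 leaves this loss untouched and alters which cells circulate.

1. Measure the CD41-positive share of Ly6G-positive cells in untreated blood, because depletion offers little when aggregates are rare. Also rule it out if the project concerns native aggregates or needs platelets from the same animal.
2. Once the procedure has ethics approval, inject depleting anti-GPIbα intravenously at about 2 µg/g, allowing several hours to a day for clearance. Treat the dose and timing as starting points. Give pilot controls an isotype antibody to account for the injection itself.
3. Handle treated animals gently, as they are prone to bleeding. Observe human FcγRIIA carriers closely, since some antiplatelet antibodies trigger shock or thrombosis in them.
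4. Verify a platelet reduction greater than 90%. Count with CD41, because the injected antibody can mask GPIbα.
5. Collect terminal blood into anticoagulant, note its volume and count neutrophils in an aliquot before selection. Both calculations below depend on these records.
6. Divide purified neutrophils by blood volume for yield, and by starting neutrophils for recovery. Recovery shows whether you lost fewer cells or simply began with more.
7. Repeat the aggregate stain before and after selection, and compare purity, viability, CD62L, CD11b and adhesion to the chip coating between groups. Extra cells are useful only if they remain unactivated.
8. Divide 200,000 by the product of measured yield and bleed volume. The answer is donors per chip set, so this design requires one or less.

A gain of roughly two- to threefold is plausible, but it rests on little evidence and may vary with kit and anticoagulant. Make depletion routine only after your pilot shows better recovery without activation.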